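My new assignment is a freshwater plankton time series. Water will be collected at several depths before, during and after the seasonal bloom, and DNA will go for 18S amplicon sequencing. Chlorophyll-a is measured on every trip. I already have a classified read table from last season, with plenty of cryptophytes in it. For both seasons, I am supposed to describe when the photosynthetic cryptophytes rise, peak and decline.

A quick plot of reads could show too many phototrophs and put their rise in the wrong weeks. That holds even after I remove the heterotrophic CRY1 and Goniomonas, since abundant cells lacking plastids seem to be classified with photosynthetic genera. My curve has to come from cells scored for plastids, so preservation belongs in every trip.

I will keep one aliquot in Lugol's solution for settling counts. I will fix another with Lugol, formaldehyde and thiosulfate, collect it on a 0.8 µm filter within 24 hours, and freeze it. After labeling cryptophytes by CARD-FISH (amplified fluorescent probing) with CryptoB and counterstaining with DAPI, I will score each positive cell for chloroplast autofluorescence. For each depth I will plot:

Plastidic cells per mL = (plastidic probe-positive cells ÷ all DAPI-stained eukaryotes) × eukaryotes per mL.

Support for the hidden cells is limited and rests on a broad probe, so I should check its specificity and confirm that known phototrophs still fluoresce after processing.

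Unless preserved samples or counts turn up, I will label last season's curve as cryptophyte 18S relative abundance, with and without plastids combined.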